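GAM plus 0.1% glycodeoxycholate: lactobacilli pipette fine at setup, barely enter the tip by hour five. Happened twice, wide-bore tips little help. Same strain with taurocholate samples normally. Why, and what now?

My best bet is that the bile salt is gelling the broth. GAM with 0.1% glycodeoxycholate (GDCA) can gradually set, while taurocholate stays fluid. Drop GDCA to 0.05%, about 1 mM, which should allow six hours of sampling. Pilot it for the full run with and without cells, tilting and pipetting hourly, and go lower if it thickens.

The mechanism is uncertain. As lactobacilli acidify the medium, GDCA becomes protonated and can form a gel or precipitate. If your strain has bile salt hydrolase, it also releases deoxycholate, which does this at even milder pH. Taurocholate stays ionised in acid, and its product, cholate, is much less prone to gelling. The other candidates are DNA from lysed cells and, less likely, exopolysaccharide made under stress.

To tell them apart, measure the pH of a five-hour culture, then slowly acidify sterile 0.1% GDCA broth to match and leave it at 37°C for six hours, beside unacidified GDCA broth and an acidified bile-free control. Thickening shows that cells aren't needed. Also scoop some affected culture into three tubes, bringing one to pH 7.5 to 8, giving one DNase I (about 100 µg/mL with 5 mM magnesium chloride, near pH 6.5, for 30 minutes) and giving the third an equal volume of water. Prompt thinning with alkali points to bile acid, probably released deoxycholate if the sterile broth stayed fluid. Extra thinning with DNase indicates lysis, while ropiness that survives both suggests polysaccharide.

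If acid is involved, add 100 mM MOPS at about pH 7 to every condition, use a smaller inoculum and check the final pH. Modified GAM, with less sugar, should also acidify less. Holding the pH up or lowering the dose reduces bile toxicity, so these results won't compare directly with your earlier ones.

If you need 0.1% or more, determine the minimum inhibitory concentration on MRS agar with 0.1 to 0.75% GDCA, anaerobically for five days. For counts in the original broth, set up one small tube per time point and dilute its entire contents tenfold in warm 100 mM phosphate at pH 7.5, vortexing well and plating promptly, provided it disperses fully. Add DNase if lysis was the cause, or vortex with glass beads for polysaccharide. Treat your existing late ODs and counts as invalid, since the gel scatters light and traps cells, and no blank corrects that.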